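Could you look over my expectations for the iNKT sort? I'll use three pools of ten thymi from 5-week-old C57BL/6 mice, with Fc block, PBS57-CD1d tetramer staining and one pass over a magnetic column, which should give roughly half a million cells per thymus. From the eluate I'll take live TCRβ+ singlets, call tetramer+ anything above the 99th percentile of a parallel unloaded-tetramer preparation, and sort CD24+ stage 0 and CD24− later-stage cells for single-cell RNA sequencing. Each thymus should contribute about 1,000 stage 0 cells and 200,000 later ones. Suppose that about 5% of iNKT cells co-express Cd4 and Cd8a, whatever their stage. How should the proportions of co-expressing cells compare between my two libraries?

The number to check is how much background your gate admits relative to stage 0. A 99th-percentile threshold passes about 1% of non-iNKT cells by construction. Your eluate holds roughly 300,000 of those per thymus, so even if only a third to all of them pass the TCRβ gate, you collect roughly 1,000–3,000 false positives alongside 1,000 real stage 0 cells.

Most will be ordinary CD24+ thymocytes, many of them CD4+CD8+, so they will concentrate in the stage 0 tube. They are real single cells, which doublet removal will keep. Just 100 double-positive contaminants per thymus would nearly triple your 5%. The few CD24− contaminants, by contrast, are diluted among 200,000 later cells.

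I would expect the stage 0 library to show far more co-expression, roughly 25–60% before transcript dropout, against about 5% in the later library. That would mimic a double-positive precursor population despite there being no true difference. Set the gate on clearly tetramer-bright cells, ideally with two tetramer colours, and count the CD24+ events that the unloaded preparation yields in that gate. Add paired TCR sequencing, and compare co-expression only among cells with the invariant Trav11–Traj18 rearrangement.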